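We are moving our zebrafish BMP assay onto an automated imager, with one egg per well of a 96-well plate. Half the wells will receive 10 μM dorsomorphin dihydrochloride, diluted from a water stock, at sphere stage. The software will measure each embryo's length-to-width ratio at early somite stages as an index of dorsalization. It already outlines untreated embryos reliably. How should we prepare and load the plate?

Most people would first load intact eggs, since they survive pipetting so well. However, this treatment is reported to lose much of its effect with chorions left on, and your imager could record nearly round embryos in both groups. Dechorionate before dosing.

1. Line the wells with 1% agarose in E3. Pre-equilibrate them with drug or control medium, since agarose can appreciably dilute such small volumes.
2. At about 3 hours, expose all eggs to 0.5 mg/mL pronase. As soon as chorions start collapsing, give three E3 washes.
3. Mix 10 mM stock into E3 at 1:1,000, substituting water for controls.
4. At sphere, load undamaged embryos with a wide, fire-polished glass pipette, avoiding air and minimizing carryover.
5. Keep the plate at 28°C and dark between images. Expect elongation consistent with moderate dorsalization.

The evidence for the chorion effect is qualitative and comes from one laboratory. If intact loading would save substantial work, first plate one clutch with and without chorions, each with drug or water, and compare elongation.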